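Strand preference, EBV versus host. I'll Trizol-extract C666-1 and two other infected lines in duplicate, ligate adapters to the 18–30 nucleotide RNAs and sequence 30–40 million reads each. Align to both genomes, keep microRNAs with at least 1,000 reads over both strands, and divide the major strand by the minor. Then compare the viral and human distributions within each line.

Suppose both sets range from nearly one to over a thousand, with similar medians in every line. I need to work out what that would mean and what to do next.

Each ratio begins with strand loading into Argonaute and subsequent decay, then passes through extraction, ligation and counting. Viral and human microRNAs share all of these steps within a library.

Ligation favours some sequences and can distort an individual ratio severalfold or more. To hide a group difference, however, it would have to favour major or minor strands systematically in one set. That is unlikely across dozens of unrelated hairpins.

Abundance could also matter, because scarce minor strands are counted poorly. At the 1,000-read cutoff, a tenfold preference still leaves about 90 minor reads, and a hundredfold preference about ten. The uncertainty therefore falls mainly on the extreme tail and should barely move the medians, provided that microRNAs with no minor reads are retained at the top of the ranking.

The result would mean that EBV microRNAs show broadly the same steady-state strand asymmetry as host microRNAs, consistent with ordinary use of the host machinery. The next steps are to plot ratio against abundance, report the largest ratios as approximate or as lower bounds, and test whether 5′ nucleotide and duplex-end stability predict the dominant strand in both sets. Near-equal pairs of interest can be confirmed by calibrated RT-qPCR and Argonaute immunoprecipitation.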